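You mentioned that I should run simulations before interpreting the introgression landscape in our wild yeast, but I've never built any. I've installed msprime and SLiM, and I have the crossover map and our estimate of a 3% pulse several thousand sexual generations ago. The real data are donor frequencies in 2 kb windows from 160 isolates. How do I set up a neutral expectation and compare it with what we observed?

Start with msprime, which is quick for a neutral pulse. Save SLiM for adding selection or explicit clonal reproduction.

1. Define donor and recipient populations with a 3% pulse at your estimated date. Backwards in time, lineages move from recipient to donor. Estimate population size from diversity, keeping all rates per sexual generation.
2. Load each chromosome's map as a RateMap, multiplying cM/kb by 0.00001 to get rates per base. If the yeast inbreeds, multiply by (1 − F), where F is the inbreeding coefficient, unless your date already counts only outcrossing generations.
3. Add a census just older than the pulse, then use tskit's link_ancestors to identify donor tracts.
4. Match your sampling, collapsing clones and drawing one haplotype per homozygous isolate. Apply your 2 kb windows and mask.
5. Test one chromosome, checking that donor ancestry averages 3% across replicates, then run 1,000 genomes.
6. Compare frequency variance, the fraction of donor-free windows and the correlation with recombination. Use each replicate's longest desert and highest peak to set genome-wide 5% thresholds, because neighbouring windows are linked.

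Repeat with population size and pulse age halved and doubled, since drift alone can create deserts. Before claiming selection, add mutations to a few replicates and run your ancestry caller, because missed short tracts can mimic depletion. Tracts are longer and easier to detect where recombination is low, so calling alone may push the fine-scale correlation with recombination negative. Compare true and called ancestry at 2 kb and coarser scales to see whether this affects your yeast, and interpret only scales where your real results hold with a second caller and different thresholds.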